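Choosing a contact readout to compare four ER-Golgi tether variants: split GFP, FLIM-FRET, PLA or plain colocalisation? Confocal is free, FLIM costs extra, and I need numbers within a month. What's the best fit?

I'd use PLA, which fits your free confocal and your deadline. Choose validated antibodies from different species against cytosolic epitopes absent from your tethers, such as VAPA and golgin-97 for trans-Golgi contacts.

Allow a week for optimisation, then run three independent transfections with 30 to 50 cells per variant, including untethered and single-antibody controls. Equally expressed variants may target differently or shift the organelle, so compare cells with similar tether signal at the Golgi and similar Golgi position, and normalise to Golgi volume. If dots merge, dilute the primaries.

FLIM-FRET is worth paying for if your variants differ mainly in gap width, since it senses distances below about 10 nm, while PLA accepts anything within roughly 40 nm. It's also the fallback if the antibodies disappoint. Skip split GFP, which stabilises contacts itself, and colocalisation, which can't resolve them in the crowded Golgi region.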